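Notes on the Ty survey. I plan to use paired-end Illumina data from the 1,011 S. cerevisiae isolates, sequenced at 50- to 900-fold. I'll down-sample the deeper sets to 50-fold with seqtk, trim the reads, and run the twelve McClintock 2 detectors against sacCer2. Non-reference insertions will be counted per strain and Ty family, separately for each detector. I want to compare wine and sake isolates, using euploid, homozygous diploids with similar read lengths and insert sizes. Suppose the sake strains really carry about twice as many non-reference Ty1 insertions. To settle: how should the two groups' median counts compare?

A detector's count is approximately the true number of insertions multiplied by its sensitivity, plus false calls. A twofold difference survives if sensitivity is similar between groups and false calls are few. If the survey gave a wrong ratio despite matched libraries and ploidy, one of those conditions must have failed.

Down-sampling is the first candidate. In a homozygous diploid, however, every chromosome copy carries the insertion, so 50-fold coverage supplies tens of informative reads or pairs around an accessible junction. Insertions missed at that depth mostly lie in repetitive sequence, where extra reads help little. Erasing the difference would require sensitivity in sake strains to be half that in wine strains, and equalising depth guards against such an imbalance.

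A step the matching cannot check is mapping to sacCer2. Sake strains are generally more distant from the reference, and Ty1 often inserts among old LTRs near tRNA genes. Nucleotide divergence is nevertheless below roughly 1%, which read mappers tolerate well, and both groups share the difficult target regions. A modest loss is plausible, but a 10% relative loss would still leave a ratio of 1.8.

Family assignment is the other blind spot, since Ty1 and Ty2 have very similar LTRs. Mislabelled Ty2 insertions or other false calls could compress the ratio. A shared background would have to equal the correctly detected wine count to reduce it to 1.5. That could happen with a noisy detector, but is less likely across the better ones, and comparing Ty1 and Ty2 labels at shared loci would help expose it.

The sake median should therefore be roughly twice the wine median within each reasonably accurate detector. Absolute counts will differ considerably among the twelve, and the noisiest may show a weaker contrast, but the overall reading should be an approximately twofold excess in sake strains.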